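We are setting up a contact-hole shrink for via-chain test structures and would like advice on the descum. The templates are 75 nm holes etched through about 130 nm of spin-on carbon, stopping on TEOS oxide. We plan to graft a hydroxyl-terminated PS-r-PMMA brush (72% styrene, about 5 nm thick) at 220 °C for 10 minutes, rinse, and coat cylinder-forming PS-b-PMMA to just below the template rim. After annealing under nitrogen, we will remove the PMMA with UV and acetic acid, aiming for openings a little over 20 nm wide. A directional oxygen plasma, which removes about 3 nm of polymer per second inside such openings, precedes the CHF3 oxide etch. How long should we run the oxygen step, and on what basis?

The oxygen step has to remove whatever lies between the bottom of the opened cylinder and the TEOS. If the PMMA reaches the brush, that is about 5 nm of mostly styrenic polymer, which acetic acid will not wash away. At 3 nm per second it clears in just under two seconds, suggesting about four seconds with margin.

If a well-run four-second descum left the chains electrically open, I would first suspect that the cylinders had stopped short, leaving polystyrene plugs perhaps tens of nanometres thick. Top-down images would still look fine, so I need a positive reason to rule this out, and I have none. A styrene-rich brush does not prove that the oxide's attraction to PMMA has been cancelled. Nor would that attraction ensure a continuous cylinder, because every PMMA block lying on the floor carries a polystyrene block that must sit just above it.

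Whether that happens here, and how thickly, cannot be calculated from the recipe. What has been found experimentally in such holes, on limited evidence, is that TEOS tends to stay PMMA-wetting under this brush while the carbon walls favour polystyrene, and the cylinder stops a few tens of nanometres short. Four seconds would remove only 12 nm of that.

Longer etching costs mask, but losing around 55 nm from a template 130 nm deep should be tolerable, whereas one blocked via ruins a chain.

I would therefore run about 18 seconds, budgeting for up to 50 nm of plug and brush plus a small margin. Cross-section a developed sample to replace that estimate with a measurement, and verify that the descummed mask is still thick enough for the oxide etch. I am fairly sure a thick plug needs clearing, while the exact time remains provisional.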